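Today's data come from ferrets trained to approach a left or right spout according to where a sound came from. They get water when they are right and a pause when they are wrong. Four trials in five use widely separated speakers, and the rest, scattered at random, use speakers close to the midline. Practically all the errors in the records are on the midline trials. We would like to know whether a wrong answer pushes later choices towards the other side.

A hasty fit to all trials can get the very direction of that effect wrong, if the animals have spells of ignoring the sound and returning to one spout. Those spells pile up repeated errors, and an animal that switches while attentive can look like a repeater. That is when you need a latent-state model to separate the trials.

But look at where our ferrets go wrong. A ferret stuck on one spout would miss about half of the easy sounds, and easy sounds make up most of the session. Even short spells would leave a trail of easy errors. We have practically none, so there is no disengaged population of trials to remove.

We therefore go ahead with the ordinary pooled logistic regression for each ferret. Predict rightward choice from speaker position, a session intercept and about seven past choices, coded plus one for right and minus one for left, with separate weights for wins and errors. Negative error weights mean switching, and positive ones mean repeating. Report whichever you find, with error counts and intervals across animals.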